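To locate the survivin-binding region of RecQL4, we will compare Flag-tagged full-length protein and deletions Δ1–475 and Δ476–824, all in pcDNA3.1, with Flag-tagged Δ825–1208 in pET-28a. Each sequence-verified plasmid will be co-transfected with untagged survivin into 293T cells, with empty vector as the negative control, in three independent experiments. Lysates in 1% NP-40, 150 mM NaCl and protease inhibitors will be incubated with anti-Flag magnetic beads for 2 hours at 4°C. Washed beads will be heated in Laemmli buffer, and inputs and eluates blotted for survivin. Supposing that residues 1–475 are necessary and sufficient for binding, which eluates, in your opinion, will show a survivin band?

If residues 1–475 are necessary and sufficient, I would expect any bait retaining them to bind, provided the cells make it. My first worry is that large deletions could destabilize RecQL4, so that scarce bait looks like lost binding. But the level would have to fall drastically to erase a band from an overexpressed protein. For the pcDNA3.1 constructs, a weaker band seems more likely than none.

The vector for Δ825–1208 is a much bigger problem. pET-28a is a bacterial expression plasmid driven by a T7 promoter, and 293T cells have no T7 RNA polymerase. Their SV40 large T antigen is no substitute. This construct will produce essentially no bait, despite its correct sequence, and survivin blots of the inputs will not reveal the failure.

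I therefore expect survivin bands only in the full-length and Δ476–824 eluates. Empty vector and Δ1–475 will be negative, and Δ825–1208 will be falsely negative, wrongly suggesting that the C-terminus is also required. I would move that insert into pcDNA3.1 with a Kozak sequence and blot inputs and eluates for Flag. Once expressed, it should pull down survivin too.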